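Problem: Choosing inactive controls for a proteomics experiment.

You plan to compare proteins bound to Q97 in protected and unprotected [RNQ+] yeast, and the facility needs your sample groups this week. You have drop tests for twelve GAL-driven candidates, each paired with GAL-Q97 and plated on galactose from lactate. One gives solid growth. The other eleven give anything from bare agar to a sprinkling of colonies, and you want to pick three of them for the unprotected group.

Likely complication: Some of the eleven may be suppressors, which would blur your comparison. Q97 aggregates before a co-induced gene has much time to act, and the sprinkled colonies may reflect gradual Rnq1 seed loss.

Remedy: Before assigning groups, incubate fresh transformants overnight in selective 2% galactose, then spot at matched densities. Choose controls that remain as inhibited as empty vector and show no recurring excess of colonies over vector when plated directly. Uniform growth marks a suppressor.

Check: This behavior is documented for few genes, so confirm that your preculture gives even Hsp104 rescue while vector stays inhibited.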